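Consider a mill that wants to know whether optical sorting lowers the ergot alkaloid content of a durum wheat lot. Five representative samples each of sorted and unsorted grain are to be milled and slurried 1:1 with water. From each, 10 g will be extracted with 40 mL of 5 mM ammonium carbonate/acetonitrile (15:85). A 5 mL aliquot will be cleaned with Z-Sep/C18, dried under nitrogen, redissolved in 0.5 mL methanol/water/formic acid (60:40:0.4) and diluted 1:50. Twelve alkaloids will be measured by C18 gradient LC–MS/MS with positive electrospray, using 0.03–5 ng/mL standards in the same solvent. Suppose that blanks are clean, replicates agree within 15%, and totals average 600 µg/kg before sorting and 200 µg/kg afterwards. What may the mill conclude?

The standards are in clean solvent, whereas the samples carry wheat co-extractives that could alter electrospray response. How much wheat reaches the instrument, though? The slurry portion holds 5 g of grain in roughly 45 mL of liquid. After tenfold concentration and 1:50 dilution, that is about 0.02 g of grain per mL, already cleaned with sorbent, so matrix effects should be modest. Both sets are also the same wheat, and any remaining bias should largely cancel in their ratio. To create this difference, the sorted extracts would have to respond only a third as strongly as the unsorted ones, which removing a small fraction of kernels would not plausibly cause.

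The totals correspond to roughly 13 and 4 ng/mL spread across twelve compounds, which suits the calibration range, and the gap far exceeds the 15% replicate variation.

The mill may conclude that sorting lowered this lot's ergot alkaloid content by about two thirds, from around 600 to 200 µg/kg, as expected from removing dark, alkaloid-rich sclerotia.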